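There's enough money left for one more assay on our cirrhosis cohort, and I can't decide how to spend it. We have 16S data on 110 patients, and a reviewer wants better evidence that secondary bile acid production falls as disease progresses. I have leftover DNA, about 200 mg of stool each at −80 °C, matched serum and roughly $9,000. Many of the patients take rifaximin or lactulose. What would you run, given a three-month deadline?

I'd run targeted LC-MS/MS bile acids on the stool. The reviewer is asking about production, and measuring the products is more direct than further DNA work.

You have about $80 per patient, which may cover an academic core, so get a quote and turnaround date this week.

- Send about 50 mg each, cut while frozen, and normalize to dry weight because lactulose increases stool water.
- Request CA, CDCA, DCA, LCA, UDCA and their conjugates, with deuterated standards, pooled QCs and randomized run order.
- Report concentrations and the secondary-to-primary ratio, since total bile acid output also falls in cirrhosis. DCA relative to CA is a useful index of conversion.
- Model these against MELD or Child-Pugh, adjusting for rifaximin and lactulose, then repeat in patients taking neither if numbers allow. Both drugs track severity, so some confounding will remain. Exclude anyone on ursodiol.

If the quote is too high, run fewer patients balanced across stages and medications. Serum is the fallback if the stool is unusable, though shunting and impaired liver clearance complicate it. Choose bai qPCR if no core can meet the deadline, or shotgun sequencing if the reviewer specifically wants pathway genes, but both show only capacity. With shotgun data, I'd base calls on baiE against diverse references, with baiG and baiI as optional support, since the other bai genes can match bacteria lacking the pathway. That choice is untested in cirrhosis, so check a subset against stool bile acids.

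Aim to have data by week eight, leaving a month for analysis and the response.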